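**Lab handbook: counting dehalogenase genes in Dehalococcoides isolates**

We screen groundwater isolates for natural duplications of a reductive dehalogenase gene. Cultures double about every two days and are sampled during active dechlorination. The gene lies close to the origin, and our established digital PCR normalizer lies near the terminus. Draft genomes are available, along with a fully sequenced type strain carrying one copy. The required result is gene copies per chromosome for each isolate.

1. **Choose a single-copy neighbor within 10 kb, outside the suspected duplication.** Nearby loci replicate almost together. Against the terminus, partly replicated chromosomes can make one copy look like about one and a half.
2. **Do this however slowly the isolate grows.** The bias depends on replication time divided by doubling time, and both may be long. Fork speeds from other species cannot establish that it is small.
3. **Duplex target and neighbor.** Calculate λ = −ln(negative/total partitions) for each and report λ_target/λ_neighbor, which cancels the positional effect.
4. **Run replicate type-strain cultures at the same stage.** Their target/neighbor ratios define single-copy scatter, and their neighbor/terminus ratios measure the bias. Evidence across species is limited, so rely on these controls.
5. **If you keep the old normalizer, correct each extract separately.** Divide target/terminus by neighbor/terminus from that extract, because bias may vary between harvests. Older cultures may still be replicating.
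6. **Sequence isolates that reproducibly exceed the baseline, or whose neighbor/terminus ratio is unusually high.** Ratios do not establish structure, and a large duplication could include the neighbor.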